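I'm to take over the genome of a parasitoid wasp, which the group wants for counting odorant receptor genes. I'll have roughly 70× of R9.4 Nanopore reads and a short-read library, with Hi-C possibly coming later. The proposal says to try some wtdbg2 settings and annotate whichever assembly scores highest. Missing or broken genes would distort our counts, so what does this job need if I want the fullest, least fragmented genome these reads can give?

The weak point is choosing by score. Ordinary and homopolymer-compressed seeds can recover different BUSCO genes and break in different places, so even a losing run can hold something useful. That is known from one aphid with reads like mine. I can't count on a gain in a wasp, but checking is worth a second assembly.

First, I'll run wtdbg2 with `-x ont -p 0 -k 17 -L 15000` and again with `-x ont -p 19 -k 0 -L 15000`. The last setting removes reads shorter than 15 kb, so I'll calculate the remaining coverage and lower it if necessary. I'll make a Flye assembly as well, since that could be the best option on its own.

Second comes the comparison on which everything else depends. I'll extract the complete BUSCO identifiers from each run and list those that aren't shared. Consensus errors might hide a gene that is really there, so I'll align the drafts to see whether the weaker run's extra genes are truly absent from the stronger. I'll also mark where it spans the stronger run's breaks. If it offers neither sequence nor joins, I can skip merging.

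Third, if the runs are complementary, I'll feed them to quickmerge with the more complete one as query. My first try will be `-l` near the other assembly's N50, with `-ml 10000` borrowed from the aphid settings.

Fourth, the merge and the best single assembly, Flye included, get identical treatment: three Racon rounds with long reads, three Pilon rounds with short reads, and Purge Haplotigs with cutoffs fitted to our coverage. Only then will I compare their completeness and contiguity.

Fifth, I'll measure duplication with BUSCO and short-read k-mers, because redundant copies could pass for extra receptors. Each new join needs support from long reads or Hi-C, since N50 rises with false joins too.

If the polished merge still wins, with little duplication and confirmed joins, I'll count receptors in it. Otherwise, I'll count them in the best single assembly.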